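A biochemist running a gel shift naturally assumes that DNA missing from the free band is specifically bound. Some may instead have precipitated with the protein. A ligand that prevents precipitation then seems to weaken binding, and a mutant unable to bind the ligand cannot distinguish these explanations.

Likewise, a physiologist who subtracts urine from fluid intake counts stool water as retained, favouring poorly absorbed drinks. In each case, a second process swells the quantity assigned to the first.

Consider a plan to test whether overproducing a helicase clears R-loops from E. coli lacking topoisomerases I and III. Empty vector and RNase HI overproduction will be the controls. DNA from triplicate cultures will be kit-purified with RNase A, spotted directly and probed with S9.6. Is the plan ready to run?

Spot intensity is another pooled quantity, open to inflation by anything the antibody recognises. Double-stranded RNA that escapes RNase A takes the place of precipitate or stool water. Like the gel shift's mutant, the RNase HI control cannot discriminate, because overproduction lowers this RNA signal too. A helicase that reduced only the RNA would be credited with clearing hybrids.

The plan needs paired digests first. Incubate two 300 ng aliquots of every preparation with about 2 units of RNase III for three hours at 37°C, one also receiving RNase H. Purify and spot equal amounts. Extend digestion if the double digest is not nearly blank, and judge the helicase solely on signal that RNase H removes.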